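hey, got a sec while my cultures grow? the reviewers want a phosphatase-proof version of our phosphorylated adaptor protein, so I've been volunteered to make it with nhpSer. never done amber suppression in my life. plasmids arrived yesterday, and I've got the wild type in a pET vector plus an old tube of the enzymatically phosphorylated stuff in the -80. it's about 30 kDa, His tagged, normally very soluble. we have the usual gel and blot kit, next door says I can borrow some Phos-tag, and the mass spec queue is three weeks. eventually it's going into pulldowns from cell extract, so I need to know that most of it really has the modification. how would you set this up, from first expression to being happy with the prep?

I'd run a small expression test, then check it by Phos-tag with and without phosphatase. First, see whether your plasmids make nhpSer in the cell (PermaPhos) or need it fed, and get the matching strain, usually a serC knockout to keep phosphoserine out. Check that your pET's origin and resistance are compatible, put TAG at your site, and end with TAA. Use a C-terminal His tag so truncated protein won't bind.

Freshly cotransform and try 50 mL cultures of wild type, your mutant and the kit's GFP control, if supplied. Follow the system's medium recipe, induce overnight at about 20 to 25 °C, and expect lower yields. If only GFP works, vary temperature or try a SUMO fusion. Then scale up and purify by nickel and size exclusion.

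Run wild type, your old phosphoprotein and the nhpSer prep, each with and without lambda phosphatase, on a 10% gel with 50 µM Phos-tag and 100 µM MnCl2. nhpSer can run far above phosphoserine and smear on long runs, so start short, even if phosphoserine and wild type co-migrate, and stain the whole gel. Spacing may vary by protein, so check your lanes. The old stock should collapse to the wild-type position (you may need a second, longer gel to see this), while nhpSer stays shifted. Any shifted material that collapses is phosphoserine, and unshifted protein suggests misincorporation or unresolved phosphoserine.

I'd be happy with about 90% shifted and resistant by Coomassie. Book intact mass now, expecting 78 Da above wild type. Meanwhile, pilot the pulldown with a known partner, since nhpSer doesn't mimic phosphoserine perfectly for every binder.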